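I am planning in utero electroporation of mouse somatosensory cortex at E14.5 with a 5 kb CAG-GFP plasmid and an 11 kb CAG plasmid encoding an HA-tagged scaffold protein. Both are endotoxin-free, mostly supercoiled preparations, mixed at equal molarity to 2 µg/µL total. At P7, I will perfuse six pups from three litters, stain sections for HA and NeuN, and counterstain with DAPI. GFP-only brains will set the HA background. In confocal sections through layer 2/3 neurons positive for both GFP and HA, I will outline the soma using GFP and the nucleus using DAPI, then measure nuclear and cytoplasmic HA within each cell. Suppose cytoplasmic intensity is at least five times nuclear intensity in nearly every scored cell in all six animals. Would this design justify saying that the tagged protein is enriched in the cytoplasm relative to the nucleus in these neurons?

A falsely low nuclear signal is the main way you could get this result without real enrichment. Fixation crosslinks proteins and can restrict antibody access, but nuclei in ordinarily permeabilized sections are accessible, and your NeuN stain will show whether antibodies reached them in the very cells you score. Selective masking of nuclear HA remains conceivable. However, it would have to hide about four fifths of the signal in nearly every cell to make an even distribution look like yours, and nothing here suggests that.

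Your outlines should serve well. Free GFP fills both nucleus and cytoplasm, so it marks the soma independently of the scaffold, while DAPI supplies the inner boundary. The cytoplasmic rim is thin at P7, but optical blur and small boundary errors mostly mix the compartments and pull the ratio towards one. GFP leaking into the HA channel would do much the same, and your GFP-only brains cover that along with nonspecific staining.

The larger plasmid may enter fewer cells, and copy number will vary. Because you score double-positive neurons and compare compartments within each, these differences mainly affect how many cells you can use and how bright they are. Agreement across nearly all cells in six animals from three litters also makes an unusual electroporation or a few very bright neurons an implausible explanation.

Could the HA tag or strong CAG expression alter where the scaffold goes? Either could, by disturbing a targeting sequence or saturating a binding partner. That would matter for a statement about the endogenous protein, but your statement concerns the tagged protein in these neurons, which is what you measure. You are also claiming relative enrichment, so a small nuclear pool or shuttling between compartments would not contradict you.

Yes, I would be confident in that conclusion given the result you describe. Go ahead with the design as it stands, and report that the tagged protein is enriched in the somatic cytoplasm relative to the nucleus in electroporated layer 2/3 neurons at P7.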